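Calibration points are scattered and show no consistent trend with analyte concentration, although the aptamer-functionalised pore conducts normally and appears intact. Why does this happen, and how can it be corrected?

Most likely, the binding signal is smaller than the variation caused by drift and solution changes. Normal conduction shows that the pore is open, but says little about whether the aptamer responds.

If your pore rectifies and you read the polarity giving more current, first replot your sweeps on the low-current branch, normally near +0.5 V inside relative to the bath, and compare. Aptamer switching changes the layer's charge density and probably its ion permeability. These effects add on the low-current branch but tend to cancel on the other, which can leave only scatter.

Otherwise, the quickest test is to run a mock calibration with five or six blank exchanges, followed by one near-saturating dose. If the blanks scatter as much as your calibration did, start with the first two causes below. Steady blanks with a clear response point to the third, and steady blanks without one point to the fourth.

1. The baseline moves between readings. Rechloride both electrodes, equilibrate until drift is below about 1 to 2% over ten minutes, and exchange solutions with the tip submerged at a constant depth. Read at a fixed voltage and normalise each sensor to its own baseline.

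2. The standards differ in more than analyte. Small changes in salt, pH or solvent can outweigh binding. Prepare fresh standards in one batch of buffer, match the solvent throughout, and check the pH of the highest concentration.

3. The range or timing is wrong. Points that all lie below detection or above saturation look random, and slow equilibration or carryover adds scatter. Use a fresh sensor with ascending tenfold steps, starting five or six orders of magnitude below the solution Kd, since a narrow pore can saturate well below it. Wait for a plateau each time.

4. The aptamer is sparse or inactive. Check that rectification changed at each coating step, and recoat with fresh reagents if it did not. Refold the DNA before coupling by heating to 95 °C for five minutes and cooling, and measure in its selection buffer, including any magnesium.

Then repeat the calibration on at least three sensors alongside a scrambled-sequence control. Plot the results against time as well as concentration, which exposes drift immediately. If there is still no trend at either polarity, confirm binding independently in solution. If the aptamer binds there, try a smaller pore so that its rearrangement affects more of the current.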